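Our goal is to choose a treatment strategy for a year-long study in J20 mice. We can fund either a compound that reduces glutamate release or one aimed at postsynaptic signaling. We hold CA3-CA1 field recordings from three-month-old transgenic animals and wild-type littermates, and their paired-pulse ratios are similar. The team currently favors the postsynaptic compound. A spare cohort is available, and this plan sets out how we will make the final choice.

The choice depends on whether release is altered, which similar ratios cannot settle. Amyloid β can raise release at low doses and lower it at higher ones, and mouse models differ in direction. Resting desensitization of AMPA receptors could also offset the fall in ratio expected from increased release. This remains an unreplicated explanation, and laboratories disagree about desensitization's normal contribution, so we will check it in our colony.

1. Our primary outcome will be FM1-43 unloading rate in each genotype under matched stimulation, because it is independent of postsynaptic receptors. Analyses will account for multiple slices per mouse.

2. For corroboration, slices of both genotypes will receive 100 µM cyclothiazide, with solvent and duration held equal. We will allow at least 10 minutes for stabilization and screen for population spikes.

3. Because cyclothiazide can influence release and inhibition, we will measure its own effect against time-matched slices given solvent alone.

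4. We will record pairs at 25, 50 and 100 ms before and during the drug, defining PPR as the mean second slope divided by the mean first. Under cyclothiazide, lower PPR and larger first responses in J20 slices at comparable fiber volleys will support elevated release. The opposite will support diminished release.

5. We will test the genotype-by-drug interaction, ΔPPR(wild-type) − ΔPPR(J20), with Δ denoting the change due to cyclothiazide. Support for masking requires both a positive value and a rise in wild-type PPR.

6. If release is elevated, we will ask whether blocking CaV2.1 channels removes the genotype difference, as expected if they drive it.

Imaging will take priority in the decision. Elevated release will justify the release-lowering compound even if PPR stays flat. Reduced release, or an estimate narrow enough to exclude a meaningful increase, will favor the postsynaptic option. Inconclusive imaging will postpone the choice.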